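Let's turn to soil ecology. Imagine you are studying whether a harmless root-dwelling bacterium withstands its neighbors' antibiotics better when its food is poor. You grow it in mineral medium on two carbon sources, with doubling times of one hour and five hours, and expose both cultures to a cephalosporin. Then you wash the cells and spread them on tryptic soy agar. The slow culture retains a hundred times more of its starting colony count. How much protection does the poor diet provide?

You can't tell yet. Cephalosporins are β-lactams, and their survivors may have damaged walls. Such cells can recover in familiar liquid yet die on rich agar. A fast culture can be undercounted around fiftyfold while a slow one is barely affected, so the error doesn't cancel when you divide. Much of your hundredfold could come from the plates.

So count by most probable number. First, wash away the drug and restore the original volume with each culture's own mineral medium and carbon source. Second, make at least three tenfold series in that same medium, 50 microliters into 450, going far enough that the last wells stay sterile. Third, incubate at the growth temperature, limiting evaporation, until no new wells turn cloudy. Allow several hours of lag plus about 28 doublings. For your slow culture, that's six days.

Fourth, look up the pattern of positive wells in an MPN table, or solve Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ. Here λ is viable cells per mL, pᵢ of nᵢ wells grew at dilution i, and each retained vᵢ mL of original sample. Fifth, divide by a pretreatment count made the same way. Three wells per dilution leave about fivefold uncertainty in either direction, so modest effects need more wells and independent cultures.

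Now, plate those same suspensions and divide MPN by the plate count for each diet separately. Expect about one before treatment. A higher value afterward means the plates missed survivors, and if the diets differ in that value, you calculate protection from MPN. If you can, also film regrowth after washout, since intact cells may still burst.

The evidence here comes mainly from one *E. coli* strain with ampicillin, and whether the surface or the nutrient jump does the harm is unsettled. So don't borrow fiftyfold as a correction. Wherever your plates agree with liquid, keep using them.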